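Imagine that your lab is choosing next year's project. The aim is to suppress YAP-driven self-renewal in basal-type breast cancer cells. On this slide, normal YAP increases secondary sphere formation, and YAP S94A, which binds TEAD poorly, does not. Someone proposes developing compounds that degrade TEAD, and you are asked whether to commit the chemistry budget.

Knock down TEAD in cells carrying wild-type YAP before you spend anything. S94A disturbs association with serum response factor too, so this slide cannot choose your target. Removing TEAD might even give you more spheres.

Cross vector and YAP with control shRNA and shRNA covering every expressed TEAD. Make sure CYR61 and ANKRD1 go down. Now divide YAP's gain over vector after knockdown by its gain in controls. If the cells are healthy and that approaches zero, the project has support. Around one or higher, reconsider your target.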